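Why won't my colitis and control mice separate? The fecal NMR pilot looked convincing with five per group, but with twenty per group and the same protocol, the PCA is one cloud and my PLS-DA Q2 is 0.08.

Most likely the pilot overstated the effect. With five per group and hundreds of variables, PLS-DA separates almost anything, and if each group shared a cage, even PCA separation could just reflect cage microbiota. A Q2 of 0.08 means essentially no predictive power.

Before concluding there is no difference, check these in order:

- Test the pilot with label permutations and color both studies' scores by cage. If cages cluster, treat cage as the experimental unit.
- Confirm that the colitis took, using weight loss, histology or fecal lipocalin-2. If severity varied, regress against it, and check that sampling caught active disease.
- Color scores by extraction day and run order. Clustering, or scattered pooled QCs, suggests technical variation and justifies a randomized rerun.
- Overlay the spectra. Align wandering peaks, exclude water, and apply probabilistic quotient normalization and Pareto scaling, since diarrhea changes dilution. If you used DSS, exclude its signals too.
- Magnify 1 to 5 ppm. Baselines fanning apart suggest leftover macromolecules, even after methanol and chloroform extraction. These inflate integrals unevenly, which normalization can't fix. Use well-rinsed 3 kDa filters, or subtract a local minimum baseline tuned to match filtered aliquots from each group.

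Then integrate a short, predefined list, such as acetate, propionate, butyrate, lactate, succinate and the branched-chain amino acids, and compare them with false discovery correction. A few real changes can hide in one PCA cloud.

If those are flat in clearly diseased mice, report the null result. Next time, use more cages with fewer mice each and collect baseline feces, so each animal is its own control.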